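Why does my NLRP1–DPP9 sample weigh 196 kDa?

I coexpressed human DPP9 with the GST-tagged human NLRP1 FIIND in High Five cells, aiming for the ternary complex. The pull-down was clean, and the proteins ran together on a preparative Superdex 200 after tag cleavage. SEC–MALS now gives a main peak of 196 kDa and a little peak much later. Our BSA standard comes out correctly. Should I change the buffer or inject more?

Remake it with an extra virus expressing SUMO–UPA, joined directly at residue 1213 so that cellular proteases expose UPA's native N-terminus. That end must enter the DPP9 active site while a complete FIIND binds alongside. Your FIIND holds on to its own UPA even after autocleavage, and injecting more will not supply the missing subunit.

Your 196 kDa is DPP9 dimer. FIIND alone binds well enough to copurify, but the interaction is weak (Kd around 2–4 µM) and exchanges quickly, so it falls apart on the analytical column. The late peak is probably FIIND.

Infect with all three viruses, ideally using the mostly monomeric M1184V FIIND. Purify as before, leaving out void and oligomer fractions, and load 0.5–1 mg/ml for MALS. You should see two overlapping peaks, which need individual fits. Look for 250–265 kDa in the earlier one, consistent with a dimer carrying one FIIND and one UPA.

Not every lab sees the same behavior, so run your current preparation alongside and confirm that the heavy species requires added UPA.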